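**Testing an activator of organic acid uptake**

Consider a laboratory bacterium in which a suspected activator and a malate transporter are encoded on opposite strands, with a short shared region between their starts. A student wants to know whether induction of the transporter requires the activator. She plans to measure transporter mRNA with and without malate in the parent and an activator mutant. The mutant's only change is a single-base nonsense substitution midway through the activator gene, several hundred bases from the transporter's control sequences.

The back-to-back arrangement catches a geneticist's eye, because it makes the nature of the mutation important. When a library cassette replaces a regulator in this position, the replacement can also remove the neighbor's promoter and first codons. The neighbor is then very likely inactive regardless of regulation, and a smaller deletion is needed. Here, however, the allele is a distant point substitution. Every base of the transporter gene and its control region remains, and no marker has been inserted. The standard induction experiment is appropriate.

Begin with at least three independent cultures of each strain, grown on a carbon source that both use equally well and that permits induction. In exponential phase, split each culture. Add pH-adjusted malate to one half and an equal volume of medium to the other, then harvest both after the same short interval. Splitting gives each induced sample its own baseline.

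Extract RNA, remove residual DNA, and measure the transporter transcript and a stable reference transcript by reverse transcription and quantitative PCR. For each sample, subtract the reference threshold cycle from the transporter threshold cycle to obtain ΔCt. For each culture, calculate ΔΔCt = ΔCt(with malate) − ΔCt(without malate). When both reactions approximately double their product each cycle, fold induction is 2^(−ΔΔCt).

Compare the ΔΔCt values between strains, treating cultures as the replicates. This contrast matters most, since the question concerns the response to malate. Inspect the uninduced levels as well, to distinguish a gene that stays off from one that is always on.

Finally, return the activator alone on a plasmid, with an empty vector as the control. This should restore induction lost through the nonsense mutation.

The student should proceed with the strain she has, and read a loss of induction that is rescued in this way as evidence that transporter induction requires the activator.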